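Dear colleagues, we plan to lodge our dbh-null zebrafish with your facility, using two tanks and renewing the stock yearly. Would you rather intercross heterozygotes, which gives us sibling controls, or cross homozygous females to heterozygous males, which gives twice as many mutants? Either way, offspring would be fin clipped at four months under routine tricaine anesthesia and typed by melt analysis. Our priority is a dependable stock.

Both schemes put mutants through ordinary husbandry, and one makes the next generation depend on them. Growing up normally does not show that an animal can bear everything its siblings can, and any hidden frailty costs most in animals you cannot replace.

For your line, the exposures are mating and anesthesia. The second scheme looks more productive on paper, but it could cost you breeders, and either could lose mutants at genotyping.

We would intercross heterozygotes. Homozygous females are fertile, but adult homozygotes sometimes die during or shortly after mating, possibly from stress. Save that cross for experiments needing many mutant larvae, with spare females and a check after spawning.

We would also change the clipping. Adult dbh homozygotes are often killed by routine tricaine at 0.16 mg/ml, but survive 0.08 mg/ml. These observations come from one laboratory, with no established mechanism. We will therefore mark both tanks for buffered 0.08 mg/ml from the first fish onward, take fish singly, allow longer for induction, and watch each in fresh water until it swims normally.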